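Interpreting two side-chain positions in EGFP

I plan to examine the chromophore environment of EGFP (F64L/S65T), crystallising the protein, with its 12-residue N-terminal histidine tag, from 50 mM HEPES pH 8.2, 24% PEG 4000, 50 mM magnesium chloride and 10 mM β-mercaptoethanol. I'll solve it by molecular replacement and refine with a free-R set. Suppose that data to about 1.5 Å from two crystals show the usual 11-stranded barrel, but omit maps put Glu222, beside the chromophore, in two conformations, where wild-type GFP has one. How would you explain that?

Let's start with what crystallography relies on when we read density as side-chain positions. It works best for compact, well-ordered proteins whose interiors are undisturbed by the construct or the beam. EGFP is a rigid barrel, and at 1.5 Å we can resolve well-populated alternative conformers. Omit maps also make bias from the search model unlikely.

Could the tag have disturbed that interior? It would have to repack a buried residue beside the chromophore while leaving the fold intact. The N-terminus lies outside, at one end of the barrel, where twelve extra residues will probably be disordered. GFP tolerates whole proteins fused there, and we see the usual barrel, so we can set this aside.

The beam deserves more thought, because a chromophore makes this protein less inert than most, and Glu222 is prone to decarboxylation under X-rays. That would chiefly remove carboxylate density, though, whereas we see two positions for it, reproduced in two crystals. Damage might lower the refined occupancies, which we can check by comparing early and late images, but it is a poor explanation for the split.

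Now we can draw the hydrogen bonds. In wild-type GFP, Glu222 is mostly charged and is held in a network involving Ser65, Ser205 and water, which favours the neutral chromophore. Threonine at position 65 adds a methyl group and reorients the hydroxyl. That rearranges the network, leaving Glu222 protonated and the chromophore mainly anionic, as we expect at pH 8.2. The neutral carboxyl group can then adopt two hydrogen-bonding arrangements of similar energy.

We should therefore read this as real conformational heterogeneity in EGFP, most likely caused by S65T, with F64L mainly affecting nearby packing and folding. We would model both conformers, refine their occupancies and describe each one's contacts, remembering that protonation is inferred from chemistry and geometry at this resolution.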